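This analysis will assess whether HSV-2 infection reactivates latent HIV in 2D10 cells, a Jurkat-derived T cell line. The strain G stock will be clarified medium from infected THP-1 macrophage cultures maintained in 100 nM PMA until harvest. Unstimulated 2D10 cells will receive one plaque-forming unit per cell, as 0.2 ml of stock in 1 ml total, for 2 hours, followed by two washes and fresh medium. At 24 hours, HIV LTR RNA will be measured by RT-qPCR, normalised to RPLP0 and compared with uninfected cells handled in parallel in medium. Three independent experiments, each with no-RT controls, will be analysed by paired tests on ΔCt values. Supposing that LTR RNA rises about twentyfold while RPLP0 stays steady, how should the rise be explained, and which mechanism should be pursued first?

A twentyfold rise with steady RPLP0 would appear to show that HSV-2 infection reactivates HIV. However, the inoculum contains more than virus, and the medium-only control matches none of it. Cell debris or non-infectious particles might contribute, but the larger problem is PMA. Diluting the stock fivefold gives up to 20 nM, or about 12 ng/ml, a standard dose for reactivating latent HIV in Jurkat cells. Even substantial loss during macrophage culture would leave an active amount. Two hours is enough to activate protein kinase C and NF-κB, and washing removes lipophilic PMA poorly. Replication would simply reproduce this effect.

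We will therefore test PMA-matched medium from uninfected THP-1 cultures, virus-free filtrate and UV-inactivated stock, and repeat the infection using purified virus grown without PMA. Reactivation by that clean stock, above its matched mock, would justify studying viral mechanisms.

As designed, the rise cannot be attributed to HSV-2. PMA carryover could explain all of it and is the mechanism to pursue first.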